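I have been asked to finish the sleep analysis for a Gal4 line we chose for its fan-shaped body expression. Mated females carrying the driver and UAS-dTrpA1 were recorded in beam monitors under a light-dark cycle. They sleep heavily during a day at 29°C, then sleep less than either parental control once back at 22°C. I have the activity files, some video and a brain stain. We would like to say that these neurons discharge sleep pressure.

That claim assumes the same cells cause both changes, but my stain omits the ventral nerve cord. Brain neurons could induce sleep while cord neurons cause the later drop. Neither parental controls nor video would tell me.

I will first repeat with and without tsh-Gal80, which represses Gal4 in the cord, running matching parental controls alongside and keeping my females and lighting. GFP imaging at identical settings must show that cord signal disappears and my target stays labelled. If the target expresses tsh, this cannot work.

For the warm day and the recovery day separately, I will calculate (experimental sleep − its baseline) − (control sleep − its baseline), then test directly whether Gal80 changes each effect.

If induction stays comparable but the drop vanishes, the drop needs tsh-expressing cells and I will not call it rebound. Weaker induction would be ambiguous, since it could shrink a true rebound. If both survive, homeostasis is possible but unproven. If neither does, I cannot credit the brain target alone. Evidence for this separation is thin, so my line needs its own answer.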